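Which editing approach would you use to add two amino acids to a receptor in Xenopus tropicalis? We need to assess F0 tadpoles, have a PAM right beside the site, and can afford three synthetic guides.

I'd use the nuclease prime editor PEn, injected as protein with a synthetic pegRNA. A six-base insertion beside a PAM suits it well. That choice is extrapolated from zebrafish and cultured cells, so pilot it in tropicalis, and expect mosaic tadpoles in which indels may outnumber exact insertions.

Check first that the cut, three bases upstream of the PAM, falls at or near where the residues can go. Buy three pegRNAs: two with about 13 bases of homology beyond the insert and primer binding sites of about 10 and 13 bases, and a third with a different arm length within 10 to 15 bases. In zebrafish, a short arm tends to give several times more exact insertions than an armless springRNA, probably by aligning the far junction. Order protected ends. I'd skip paying for an abasic spacer, which limits scaffold read-through but may not add exact insertions in embryos. Design the edit to disrupt the seed or PAM without creating a stop codon, and sequence the parents' target site before ordering.

As a starting point, assemble roughly 5 µM editor with a slight excess of guide and inject 1 to 2 nl at the one-cell stage. Compare all three guides in one clutch at two doses, and raise them at about 25 to 26°C. After two days, amplicon sequence around ten embryos per condition, plus uninjected controls, and choose on exact insertions as a share of all reads, alongside the indel rate.

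The main F0 risk is mistaking receptor loss for an effect of the insertion. Genotype every tadpole you score, and include siblings injected with ordinary Cas9 and the same guide as an indel control. An insertion that activates the receptor should be much easier to detect in mosaics than one that subtly weakens it.

If indels are lethal or mimic your phenotype, use the best pegRNA with a nickase editor such as PEmax, which is cleaner but usually less efficient. If you can't get editor protein, try mRNA, or Cas9 with an oligo donor carrying roughly 40-base arms, accepting that you may need F1 animals.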